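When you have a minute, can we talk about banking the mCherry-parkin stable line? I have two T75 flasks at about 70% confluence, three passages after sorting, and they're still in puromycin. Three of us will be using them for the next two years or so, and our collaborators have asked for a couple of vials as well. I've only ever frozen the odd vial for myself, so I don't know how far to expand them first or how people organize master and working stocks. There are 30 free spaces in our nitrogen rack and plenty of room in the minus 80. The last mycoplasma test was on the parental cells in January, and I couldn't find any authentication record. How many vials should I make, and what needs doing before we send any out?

I'd make 10 master vials and 20 working vials, which fills your nitrogen spaces, plus about four extras for test thaws and the collaborators. The extras can spend a few weeks at minus 80, but viability declines there over months.

1. Test for mycoplasma now, ideally after a few days without antibiotics, using medium that has been on dense cells for 48 to 72 hours. January's parental result doesn't cover this line.
2. Send a pellet for STR profiling, assuming the line is human, and compare it with the Cellosaurus reference.
3. Expand into about three T175s and harvest at 70 to 80% confluence. For most lines, that comfortably covers the masters and extras at 1 to 2 million cells each. Keep one flask going.
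4. Freeze in 1 ml of complete medium with 10% DMSO, without puromycin. Use a controlled-rate container at minus 80 overnight, then move the masters to nitrogen.
5. Thaw an extra after a few days. Check recovery, the percentage of mCherry-positive cells and parkin recruitment to mitochondria after 1 to 2 hours in 10 µM CCCP. Restart puromycin a day or two after thawing.
6. Once everything passes, expand that culture into four or five T175s, freeze the working bank and test a vial from it too.

Twenty working vials gives each of you a fresh thaw roughly every four months. If you all culture continuously, thaw every two to three months and make another working bank from one master when you're down to five. Record passage numbers in a shared log, and keep two masters in another tank if you can.

Before shipping, have the mycoplasma and STR results in hand and ask your tech transfer office about an MTA, since both the parental line and the plasmid may carry restrictions. Start that now, as it's often the slowest step. Send two vials on dry ice early in the week, with the results, medium recipe and puromycin concentration.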